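In protein-retention expansion microscopy (proExM) of prestained insect brain sections, people usually stain once, assuming that overnight proteinase K leaves little for antibodies to bind. Yet expanded specimens are generally dimmer than conventional ones, and repeating the primary and secondary antibody incubations after digestion improves the signal, although the evidence for this is anecdotal.

One plausible guess is that digestion makes surviving epitopes more accessible, but fresh secondary might instead be binding anchored fragments of the original primary. Repeating both antibodies covers either case, so make that your default plan.

Stain, anchor and gel as usual, then digest overnight at room temperature in 8 U/ml proteinase K. Before expanding, repeat both incubations at their original concentrations and durations. For synapsin (3c11, 1:50) and Bruchpilot (1:500), that means two days in primary and two days in secondary (1:250), all at 4 °C. For GABA (1:1000), allow four to five days in primary. Restaining after expansion gives similar brightness, on anecdotal evidence, so simply do it beforehand.

This advice applies to 80 µm honeybee brain sections digested as above. Which individual antibodies benefit isn't established, nor is the benefit in other insects, in whole mounts or after harsher digestion. Keep the first staining round, because it isn't established that staining only after digestion is enough.

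The second antibody round costs four to seven days and another batch of antibodies, so check it on one brain before committing a whole series. Prepare a gel stained once, a gel restained with secondary alone and a gel restained with both antibodies. Add a control that receives both rounds of secondary but never any primary, to reveal nonspecific binding of the secondary. Image them all at matched settings and depth. For GABA, stay near the surface, because the antibody penetrates only about 10–20 µm into the original section. Linear expansion varies between samples from a little over twofold to about four and a half fold, and greater expansion dilutes the label, so correct each gel for its own factor. Restaining is working if the expected structures brighten while the control stays dark.

If full restaining gives the best specific signal, repeat both antibodies throughout the series. If secondary alone does as well, drop the second primary incubation. If specific signal does not rise, the usual single staining is still right, and you should skip the extra round.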